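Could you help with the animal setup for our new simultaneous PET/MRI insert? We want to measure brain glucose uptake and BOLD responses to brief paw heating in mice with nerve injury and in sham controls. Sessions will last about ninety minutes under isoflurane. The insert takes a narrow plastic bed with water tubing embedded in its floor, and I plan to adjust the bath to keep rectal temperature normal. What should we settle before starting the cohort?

First find out how hot the bed gets beneath the mouse. In conventional water-heated MRI cradles, the belly–floor interface of an isoflurane-anesthetized mouse can reach 45 °C or more over the pipes, with the back near 35 °C and rectal temperature normal. The size depends strongly on the setup, so your bed needs its own assessment. Sustained heat might mask your brief stimuli, although that effect has not been demonstrated in these cradles.

1. Find the water temperature needed to maintain rectal temperature in the insert. If about 38 °C or less suffices, keep the bed, because it cannot heat skin into the noxious range.
2. Otherwise, calibrate thin fiber-optic probes inside the magnet. They can read several degrees low there, making a hot bed look acceptable.
3. Once rectal temperature is stable, measure several belly–floor sites directly over the tubing in a few mice. Placement matters most, since a probe between pipes can miss the peak. These readings identify hot contact without telling you its cause or the temperature within the skin.
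4. Keep the bed if all sites stay within 2 °C of rectal temperature. Replace it if any reaches about 40 °C. Between those limits, warm the surroundings, lower the water temperature and measure again.
5. For the replacement, suspend the mouse on a grid in a chamber with separately heated floor and shell. You will need two water baths and a custom build that fits the insert. Set the air to 36.0 °C, and hold rectal, back and belly readings at 36.3 ± 0.5 °C. This removes the hot spot and keeps trunk skin near awake temperatures, though the scalp remains slightly cool even with a heated head coil.
6. When reporting any pilot scans with a hot or unmeasured interface, list it as a possible confound.

Start the cohort once the bed has passed or the chamber holds those targets, and use the same arrangement for both groups.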